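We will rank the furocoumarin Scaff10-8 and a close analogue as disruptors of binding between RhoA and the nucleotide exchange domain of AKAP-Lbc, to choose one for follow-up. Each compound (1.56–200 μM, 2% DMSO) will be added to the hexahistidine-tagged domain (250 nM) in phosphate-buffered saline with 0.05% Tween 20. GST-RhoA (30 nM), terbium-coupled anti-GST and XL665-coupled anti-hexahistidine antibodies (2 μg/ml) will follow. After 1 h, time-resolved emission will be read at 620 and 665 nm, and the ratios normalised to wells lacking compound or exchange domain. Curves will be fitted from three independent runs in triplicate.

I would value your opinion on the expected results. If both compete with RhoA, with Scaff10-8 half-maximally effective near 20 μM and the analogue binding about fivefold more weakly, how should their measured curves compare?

The 665/620 ratio reports proximity between the tagged proteins, so competition should lower it towards the value in wells lacking the exchange domain. Both compounds are effective far above the 250 nM domain concentration, so compound depletion is negligible. They also face the same RhoA concentration and incubation, so a fivefold difference in affinity should carry through to about a fivefold difference in IC50.

A compound could also lower the signal by disturbing the tags or antibodies. To overturn this ranking, that effect would have to be substantial at tens of micromolar and differ markedly between two close analogues. Nothing here suggests that. The ratio largely corrects for absorption of excitation light, delayed reading rejects short-lived coumarin fluorescence, and Tween discourages aggregation. Given that both compete as you propose, interference is unlikely to change the choice.

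For simple one-site curves, Scaff10-8 should inhibit by roughly 7% at 1.56 μM, 50% at 20 μM and 90% at 200 μM. The analogue should give roughly 2%, 17% and 67% at those concentrations. It will not reach its lower plateau, so fix the bottom of the fit to the no-domain control and expect a wider confidence interval.

The curves should be approximately parallel on a logarithmic axis, with the analogue shifted about fivefold to the right, giving an IC50 near 100 μM against 20 μM. Three independent runs should readily resolve that gap, making Scaff10-8 the compound to follow up.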